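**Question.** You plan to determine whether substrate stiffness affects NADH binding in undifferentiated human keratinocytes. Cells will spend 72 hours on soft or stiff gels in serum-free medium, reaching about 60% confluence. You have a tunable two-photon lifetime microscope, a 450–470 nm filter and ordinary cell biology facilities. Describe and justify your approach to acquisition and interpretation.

**Model answer.** The design compares chemically complex samples through a single optical band. Any other constituent active in that band will be recorded as the analyte, and its amount may differ between conditions. Thus bacterial spores lacking dipicolinic acid can seem to contain plenty, because unidentified substances absorb at the assay's ultraviolet wavelength.

Keratinocytes contain abundant keratin even before differentiating. It emits with NADH, overlaps mitochondria, and decays in about 1.5 ns, so a good biexponential fit can count it as bound NADH. Whichever gel favoured keratin would appear to favour binding.

I would excite at 720–750 nm, because interference is known to increase sharply from about 780 nm. To test the assignment, I would sweep 725–810 nm in keratinocytes and fibroblasts, taking a keratinocyte-specific rise toward 1.5 ns as evidence of keratin. I would immunoblot keratin on both substrates and, if practical, compare keratin 14 silencing with a non-targeting control. These checks flag interference without correcting it, so I would report amplitude-weighted mean lifetimes and describe any free-to-bound ratio as apparent.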